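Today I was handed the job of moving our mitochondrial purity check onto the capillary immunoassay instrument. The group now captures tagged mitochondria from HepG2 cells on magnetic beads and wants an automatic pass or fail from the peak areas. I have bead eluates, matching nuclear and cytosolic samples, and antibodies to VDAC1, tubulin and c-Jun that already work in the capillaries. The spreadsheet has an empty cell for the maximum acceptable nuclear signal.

I first need to ask whether a perfectly clean eluate would lack my nuclear marker. For c-Jun, I can't expect that. It resides in HepG2 mitochondria as well as nuclei, as does Jun-D, so the beads will collect it with the organelles. A precise peak area cannot tell me which compartment supplied it. Nor can I enter an allowance in the spreadsheet, because its mitochondrial share has not been established.

I therefore need a histone H3 assay, even though that means optimizing another antibody. I will choose a separation range that covers roughly 17 kDa, find a suitable loading concentration, and run all fractions at equal protein. Every run must include a nuclear sample with a strong H3 peak, or a flat trace might just mean a failed assay.

An eluate will pass when H3 is at or barely above background, VDAC1 is enriched and tubulin is low. I will leave c-Jun out of the formula. A clear H3 peak will send me back to gentler lysis or another slow spin before capture. I should also check the instrument's sensitivity against a long western exposure.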